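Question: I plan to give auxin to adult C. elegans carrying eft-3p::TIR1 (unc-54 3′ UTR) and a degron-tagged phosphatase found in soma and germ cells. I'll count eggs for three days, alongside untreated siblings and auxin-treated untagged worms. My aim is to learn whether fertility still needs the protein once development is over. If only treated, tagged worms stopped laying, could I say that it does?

Best answer: You're using a tool with a tissue label, and those can reach beyond their advertised range, so that one tissue gets credit for another's work. This "somatic" driver can deplete germline protein as well, probably via weak TIR1 expression. Labs disagree about that, so a claim of somatic action would need checking by germ cell measurements and by germline-only versus single-tissue depletion.

But you're asking when the protein is needed. Whether it disappears from soma, germ line or both, the loss that stops laying begins in adulthood. So yes. Run it as planned, and report that adult depletion stops egg production.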